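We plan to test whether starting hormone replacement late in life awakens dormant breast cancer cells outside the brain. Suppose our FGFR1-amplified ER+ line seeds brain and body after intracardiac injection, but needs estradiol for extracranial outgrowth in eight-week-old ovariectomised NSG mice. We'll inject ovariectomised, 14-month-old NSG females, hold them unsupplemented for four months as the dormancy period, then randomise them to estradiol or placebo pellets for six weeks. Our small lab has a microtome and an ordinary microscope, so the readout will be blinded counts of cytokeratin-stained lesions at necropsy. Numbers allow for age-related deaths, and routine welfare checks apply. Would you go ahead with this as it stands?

Randomising after the hold should give me two arms with similar seeding and age. Estradiol pellets can cause urinary retention and alter bone, but six weeks is a limited exposure, and effects on the niche are part of hormone replacement. Blinded cytokeratin counts are adequate for detecting outgrowth, so the equipment doesn't worry me.

What will the unsupplemented mice actually be experiencing, though? I'm treating them as animals with resting disease, but the estradiol requirement applies only outside the brain. The line also seeds the brain, where astrocytes supply FGF ligands, and FGFR1 amplification is a recognised route to estrogen-independent growth. Withholding estradiol may therefore leave brain lesions growing for five and a half months in severely immunodeficient hosts. I'm inferring that growth and don't know its pace, but even a modest intracranial burden can force euthanasia.

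My numbers allow for deaths from age, which won't cover this. Welfare checks would identify affected mice without preserving the experiment, and necropsy at the end would reveal the problem too late. I could lose much of the cohort before randomisation, leaving mostly poorly seeded animals. If estradiol then altered brain progression, the arms would also reach necropsy at different times, so their extracranial counts would reflect unequal time for growth as well as treatment.

The evidence for estradiol dependence also comes from eight-week-old mice. Aged lung and marrow might support slow growth without it, in which case I'd be enlarging active lesions and calling that awakening. Tissue from the end of the hold would help with both questions, and needs only my microtome and microscope.

The risk that brain disease overtakes the dormancy period is too substantial for me to commit the full cohort. I'll first take a small group of aged, ovariectomised, unsupplemented mice through the schedule, recording neurological endpoints and sectioning brain and extracranial organs at four months and at the end. I'll proceed only if most remain well while carrying single cells or small clusters outside the brain.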